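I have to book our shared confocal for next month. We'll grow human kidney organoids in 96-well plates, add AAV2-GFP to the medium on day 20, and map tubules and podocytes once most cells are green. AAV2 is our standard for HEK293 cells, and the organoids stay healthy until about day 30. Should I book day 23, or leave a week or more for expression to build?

Either booking assumes that a tool proven in one kind of cell will eventually reach most cells of another. Waiting helps when delivery has succeeded and the product is still accumulating. It can't be counted on when the carrier is poorly matched to its target, and early images look faint in both cases.

Despite their origin, HEK293 cells are a poor guide to renal epithelium, in which AAV2 labels only around a tenth of cells by three days. Organoids are weakly labelled too. You risk putting this down to slow expression and postponing the session until your cultures deteriorate.

Three days is enough for fluorescence across almost the whole organoid with AAV6, so I would build the schedule around that capsid. The evidence is still thin, which justifies a small trial on spare organoids now. Give AAV6 and AAV2, carrying the same GFP cassette, at 100,000 vector genomes per cell, basing the dose on counts from dissociated siblings. At 72 hours, compare sections with untreated controls. Stain with LTL for proximal tubules and PODXL for podocytes, because overall brightness doesn't guarantee that both are covered. If AAV6 labels both adequately, add it on day 20 and book day 23.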